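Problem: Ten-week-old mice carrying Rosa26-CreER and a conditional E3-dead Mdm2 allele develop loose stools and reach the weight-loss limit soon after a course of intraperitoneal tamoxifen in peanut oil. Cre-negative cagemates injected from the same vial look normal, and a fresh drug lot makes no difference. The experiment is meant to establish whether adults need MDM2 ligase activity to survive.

Repeat the induction subcutaneously at unchanged doses, with protocol approval, before declaring the genotype lethal. Mice over 20 g receive 3 mg initially and 2 mg on each of the next three days. An abdominal oil bolus probably stresses the intestine while p53 is building up, injuring mutants alone, so healthy cagemates cannot exclude an artifact. Dosing under the skin can spare the gut with similar recombination. Verify switching by allele-specific PCR and p53 staining, so that weak induction cannot explain survival. Evidence is limited, so start with a few mice and weigh them daily.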